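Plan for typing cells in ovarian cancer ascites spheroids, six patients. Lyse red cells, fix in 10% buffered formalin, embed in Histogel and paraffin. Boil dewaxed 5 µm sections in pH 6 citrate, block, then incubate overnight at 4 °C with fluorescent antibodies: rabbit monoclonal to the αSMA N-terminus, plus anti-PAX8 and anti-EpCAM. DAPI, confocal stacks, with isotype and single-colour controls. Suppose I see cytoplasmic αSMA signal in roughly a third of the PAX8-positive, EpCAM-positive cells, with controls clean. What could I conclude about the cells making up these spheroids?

The fluorescence tells me where the antibody has bound, so I first ask whether it could be seeing β-actin, which every cell contains. An isotype control wouldn't exclude that. However, the N-terminus is precisely where actin isoforms differ most, and it is the standard target for distinguishing αSMA. If these cells had no αSMA and the antibody recognised β-actin, I'd expect staining in nearly all of them, along with any leukocytes. Signal in a third, with negative neighbours in the same section, fits that explanation poorly.

Could the signal belong to another cell? Fibroblasts and activated mesothelial cells can express αSMA and lie tightly against tumour cells. A thin process might mislead me occasionally, but confocal stacks let me place cytoplasmic signal around a PAX8-positive nucleus and inside an EpCAM-positive outline. Overlap is unlikely to explain a third of the cells. Mesothelial cells can sometimes express PAX8, but they are generally EpCAM-negative, so the combination strongly supports carcinoma identity. The clean controls also argue against autofluorescence and bleed-through.

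I would conclude that these spheroids contain a mixed population of carcinoma cells, roughly a third of which express the mesenchymal marker αSMA while retaining epithelial markers. That is consistent with a partial epithelial-to-mesenchymal phenotype, and it means αSMA alone cannot identify fibroblasts in these samples. The staining doesn't establish how the cells acquired that state or whether they are more invasive.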